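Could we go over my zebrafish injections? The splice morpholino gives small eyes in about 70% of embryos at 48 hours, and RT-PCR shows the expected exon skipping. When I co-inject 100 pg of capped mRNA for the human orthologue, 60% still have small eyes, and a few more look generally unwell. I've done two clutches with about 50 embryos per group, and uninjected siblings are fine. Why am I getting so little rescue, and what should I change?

The likeliest cause is that some of the small-eye phenotype is morpholino toxicity, often through p53. Exon skipping shows that it hits your gene, but not that this causes the phenotype. At these numbers, 70% versus 60% isn't convincing rescue.

Next clutch, titrate to the lowest dose that gives good skipping, perhaps 1, 2 and 4 ng, and include a group with p53 morpholino at 1.5 times that dose. Stain with acridine orange at 24 to 30 hours. If p53 knockdown clears the head cell death and restores the eyes, suspect toxicity, although real phenotypes can also depend on p53.

The second suspect is the mRNA dose, since the sicker embryos hint at overexpression. Try 25, 50 and 100 pg at the one-cell stage, each with and without morpholino, balanced with GFP mRNA. Measure eye diameter relative to body length, blinded, across three clutches.

Third, the mRNA may be degraded, fade too early or encode a protein that works poorly in fish. Check it on a gel, confirm it has a poly(A) tail or signal, and look for protein at 6 and 24 hours. If it's expressed but ineffective, try the zebrafish coding sequence.

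I'd also order three or four CRISPR guides now. Small eyes in F0 knockouts would support your result independently, even if rescue never works.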